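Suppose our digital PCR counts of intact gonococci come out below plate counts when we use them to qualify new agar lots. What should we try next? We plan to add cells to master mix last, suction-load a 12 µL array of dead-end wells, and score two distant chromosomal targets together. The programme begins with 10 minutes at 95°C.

Most people would suspect that the cells hadn't released their DNA, but your initial heating is ample for gonococci. Consider the opposite possibility, as your sample sits in reagent before being split up. Signals that must coincide lose their association if whatever holds them together gives way too soon. Here, prematurely opened cells would send their targets into different wells, tending to lower your reference count and flatter a poor agar lot.

Gonococci can burst in the PCR mix itself, and faster hands only abbreviate the exposure. Change the sequence, preferably from the outset. Partly fill the array with 2.5 µL of cells in fresh Graver-Wade, at about 0.1 per well. Once they are confined, add 8 µL of mix containing 5 µL of 2x stock, followed directly by oil. Check the revised counts across a dilution series against an agar lot that you trust.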